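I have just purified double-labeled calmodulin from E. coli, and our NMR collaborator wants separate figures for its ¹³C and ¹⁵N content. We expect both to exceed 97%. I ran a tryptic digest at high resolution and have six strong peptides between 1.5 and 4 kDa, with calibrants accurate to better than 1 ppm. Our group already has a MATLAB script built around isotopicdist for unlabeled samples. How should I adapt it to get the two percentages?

Different carbon and nitrogen enrichments can give almost identical envelopes, distinguished mainly by the 6.3 mDa difference between the two isotope shifts. Your simulation therefore needs 1 ppm accuracy too. Simply raising the abundances in isotopicdist can put peptide peaks more than 5 ppm off, so replace that call with emass, which computes centroids directly.

That error is not widely documented, so check it on your own peptides. At 100% labeling, the output should fall well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. At working enrichment, its mean should equal the summed abundance-weighted atomic masses.

Then scan both enrichments down to steps of 0.1 percentage point. Normalize each pattern's tallest peak to 100, pair peaks within 1 ppm, and treat missing observed peaks as zero. Minimize RMSE = √mean[(simulated − observed)²], looking for a compact interior well below about 10. Keep the tolerance tight, since wrong pairs fit well at 2–5 ppm. Report a range if unexpectedly broad envelopes suggest mixed labeling.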